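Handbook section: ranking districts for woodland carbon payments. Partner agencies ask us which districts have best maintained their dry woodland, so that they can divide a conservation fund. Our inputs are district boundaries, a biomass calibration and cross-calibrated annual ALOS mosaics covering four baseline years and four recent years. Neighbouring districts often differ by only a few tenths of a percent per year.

1. Before ranking, map annual percentage change for every baseline–recent year pair, because one offset satellite path can reorder districts.
2. Split maps by days between acquisitions. Within windows spanning several paths, mask segments whose change is repeatedly extreme among all pairs. Moisture correction may miss these stripes, probably partly because the provider already adjusted them.
3. Weight each year by its surviving pairs per pixel when compositing each period, so suspect acquisitions count less.
4. Rank biomass change only after checking that path edges have faded, since leftover stripes would misdirect money.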